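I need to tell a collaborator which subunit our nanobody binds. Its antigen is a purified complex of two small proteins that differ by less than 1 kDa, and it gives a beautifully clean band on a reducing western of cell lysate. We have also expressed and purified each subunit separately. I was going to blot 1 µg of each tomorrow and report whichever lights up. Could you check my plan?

Add a lane containing both subunits, equimolar and at the same amounts used individually. Keep your lysate control and original blotting conditions. Partners this similar in size may overlap and reassemble on the membrane, so your clean band could require both, leaving both planned lanes empty.

If only the combination reacts, incubate separately blotted subunits with soluble partner or buffer, wash, and probe for restored binding. Also compare the complex with each subunit by ELISA. How often nanobodies behave this way is unknown, so report partner dependence once these checks agree.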